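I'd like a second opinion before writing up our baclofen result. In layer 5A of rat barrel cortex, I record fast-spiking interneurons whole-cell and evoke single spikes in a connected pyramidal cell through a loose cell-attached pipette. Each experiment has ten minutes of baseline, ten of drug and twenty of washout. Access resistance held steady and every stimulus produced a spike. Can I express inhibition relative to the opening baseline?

Yes, use that baseline. Early baselines mislead at this connection when the pyramidal cell is held whole-cell, because dialysis appears to increase release and can nearly double EPSPs within half an hour. Your loose cell-attached pipette leaves the presynaptic cytoplasm intact, so that cause is absent.

For each pair, calculate percentage inhibition as 100 × (1 − mean drug EPSP / mean baseline EPSP), including failures and using sweeps after the drug effect has settled. Report the mean across pairs with its confidence interval, and show recovery during washout.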